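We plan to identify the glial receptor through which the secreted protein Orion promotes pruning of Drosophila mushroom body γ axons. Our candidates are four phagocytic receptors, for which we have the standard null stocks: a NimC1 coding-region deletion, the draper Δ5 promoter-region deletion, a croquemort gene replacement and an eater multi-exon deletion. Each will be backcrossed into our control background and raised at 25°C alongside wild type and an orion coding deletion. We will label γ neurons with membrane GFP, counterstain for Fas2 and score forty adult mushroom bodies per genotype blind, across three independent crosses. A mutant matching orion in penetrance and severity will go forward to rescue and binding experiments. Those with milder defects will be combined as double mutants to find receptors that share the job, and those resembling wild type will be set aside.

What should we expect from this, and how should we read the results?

Wild-type adults should have very few persisting larval γ axons, while the orion deletion should leave conspicuous unpruned axons and debris. Fas2 will help place these relative to the α/β lobes. Backcrossing deals with most background effects, and forty blindly scored mushroom bodies across three crosses should separate a strong defect from a weak one. Adult scoring could miss a transient delay, but that matters little when the phenotype to be matched persists into adulthood.

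The interpretation, however, depends on each mutant actually lacking its receptor in the relevant glia during pruning. That is fairly safe for the NimC1, croquemort and eater alleles, which remove coding sequence. It is less secure for draper Δ5, where a promoter-region deletion may leave much of the coding sequence available to another transcription start site. Such an allele can behave as a null in one tissue or stage and still supply protein in pupal astrocytes. I do not know that this happens here, but its standing as the standard null does not exclude it.

The consequences would be serious, since Draper is a particularly plausible candidate as a glial engulfment receptor. If it were the sole Orion receptor, residual expression could produce a mild defect, which your rules would read as shared function, prompting months of double mutants. An apparently normal result would discard it altogether. Further replication would only reproduce the error, and a blank whole-animal blot could overlook expression in a few glia.

Run the comparison with one addition: a draper allele that disrupts coding sequence common to all isoforms, made by CRISPR if necessary, and backcrossed and scored alongside Δ5. Let that allele decide how Draper is classified. A match to orion would justify rescue and binding experiments, whereas a mild defect even in the coding null would make the double mutants worthwhile.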